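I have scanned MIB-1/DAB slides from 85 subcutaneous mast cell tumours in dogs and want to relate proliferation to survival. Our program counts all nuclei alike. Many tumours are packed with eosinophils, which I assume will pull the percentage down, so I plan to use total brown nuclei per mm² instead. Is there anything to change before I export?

Change which nuclei you count. Eosinophils often stain weakly and nonspecifically, so they can raise both the percentage and your proposed density. Grade nuclei by central DAB intensity and export only strong nuclei per mm² of tumour as your main score. Start below 70 on a scale of 0 (darkest) to 255, then adjust on eosinophil-rich slides until granulocytes drop out and clearly labelled tumour nuclei remain. Save the weaker counts too. This seems to lessen the inflation, although confirming that the retained cells are mast cells takes KIT/Ki-67 double labelling.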